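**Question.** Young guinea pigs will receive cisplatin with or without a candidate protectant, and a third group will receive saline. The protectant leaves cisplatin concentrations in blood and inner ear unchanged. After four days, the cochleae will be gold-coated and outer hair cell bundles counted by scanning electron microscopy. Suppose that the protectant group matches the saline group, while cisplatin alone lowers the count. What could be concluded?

**Model answer.** One might suspect that the protectant merely reduces drug exposure, but the unchanged concentrations exclude this.

The weakness is that a surface feature is taken as proof of what lies underneath. Such features can remain recognisable after separation from their owners, and so testify to cells that aren't there. Natural killer cells, for instance, acquire the protein CD3 from activated T cells, and are then discarded as T cells during analysis.

Here the microscope sees bundles and cannot see the bodies below. In neonatal mouse explants, cisplatin decapitates some hair cells, leaving the bundle in place. Whether this happens appreciably in living guinea pigs needs testing. If it does, partial protection could pass for complete rescue.

We could therefore conclude that bundles are preserved, but not yet that every cell is. Reserve one cochlea from each animal for phalloidin and myosin VIIa staining, and trace bundles downward through single confocal sections at matched positions. Record bodies lacking bundles separately. After cisplatin, a bundle should count as an intact survivor only when connected to a cell body. Full preservation of cells would require that count, made identically in all groups, to match the saline value.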